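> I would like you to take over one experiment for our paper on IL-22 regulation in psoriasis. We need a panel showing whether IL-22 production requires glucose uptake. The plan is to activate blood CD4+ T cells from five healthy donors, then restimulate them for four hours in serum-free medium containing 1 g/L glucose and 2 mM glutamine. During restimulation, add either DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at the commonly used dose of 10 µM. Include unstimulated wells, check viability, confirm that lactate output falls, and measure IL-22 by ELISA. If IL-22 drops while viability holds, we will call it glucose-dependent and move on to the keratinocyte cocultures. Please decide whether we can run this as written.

The claim is that IL-22 production needs glucose uptake, but the experiment measures sensitivity to one compound. The question is whether the planned checks close that gap.

Cell death could mimic dependence, but viability is measured. Activated T cells also express GLUT3, and glucose could compete with the inhibitor, but the glucose level is physiological and lactate will reveal a failed block. Four hours is short for an ELISA, yet previously activated cells secrete quickly, and unstimulated wells will show whether there is a usable signal. None of these requires a change.

The dose is harder to accept. WZB117 is a lipophilic aromatic ester, which is knowledge of the compound rather than something in the plan. Such molecules tend to bind albumin, so a dose customary in serum-containing cultures could give much greater free exposure here. That raises the risk of disturbing mitochondria, activation signalling or secretion without killing cells within four hours.

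Would falling lactate exclude this? It would not, because restimulation itself drives glycolysis, so anything that blunts activation can lower both lactate and IL-22. The drug could also block transport perfectly well while suppressing IL-22 by another route. Meanwhile, glutamine and stored glycogen might sustain a brief burst of cytokine production without any imported glucose. Every planned criterion could therefore be met while the conclusion was false.

Removing glucose separates these explanations, since a transport inhibitor should not deprive cells more thoroughly than having nothing to transport. The serum-free format makes this easy. If withdrawal lowers IL-22 and the drug adds little, dependence is supported. If IL-22 survives withdrawal but still falls with the drug, the effect is very unlikely to reflect glucose uptake.

An off-target effect is only a risk, but it is clear that the present design cannot recognise one. The experiment should not run as written. Wash cells from the same five donors into otherwise identical medium with or without 1 g/L glucose, each with DMSO or WZB117, and call IL-22 glucose-dependent only if withdrawal itself lowers it.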